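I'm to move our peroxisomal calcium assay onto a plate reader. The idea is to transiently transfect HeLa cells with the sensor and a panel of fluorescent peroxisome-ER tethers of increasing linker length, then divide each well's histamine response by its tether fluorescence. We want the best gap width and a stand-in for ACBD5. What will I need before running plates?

I need a microscope first, because equal well brightness doesn't guarantee equal bridging. Qualitative evidence shows that linkers can change targeting and peroxisome position, and a well average hides both.

I'll image every variant with the sensor and a peroxisome marker at 24 hours, comparing similarly bright cells. Wells don't allow cell matching, so mismatched variants need single-cell measurements or redesign.

Boosting normal cells doesn't establish replacement either. I'll cross the panel and a non-bridging control with control and ACBD5 siRNA, testing the interaction across independent transfections. I'll choose the stand-in by rescue and report the ranking as construct effects.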